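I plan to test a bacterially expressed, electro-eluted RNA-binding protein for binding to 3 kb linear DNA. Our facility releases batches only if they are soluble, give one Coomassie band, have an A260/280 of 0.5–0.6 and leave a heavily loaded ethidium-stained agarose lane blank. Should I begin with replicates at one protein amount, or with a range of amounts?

You are passing the product of one procedure into another reaction, and leftovers can make that second reaction read low. In sequencing library preparation, for instance, an enzyme mix that opens hairpin adapters works poorly in an unpurified ligation, probably because of some unidentified carry-over. The equivalent for a protein like yours is bacterial RNA, which can outlast SDS treatment and electro-elution and conceal DNA binding.

That requires RNA to remain in the tube, though. Your facility's absorbance limit and blank stained lane are the very evidence by which we would judge a cleanup successful, so a released batch is ready for an ordinary gel shift.

Choose the range, since a single amount could miss the transition. Incubate 0.1–0.8 µg protein with 10–15 ng DNA for 30 minutes at 37°C, include the usual DNA-only and protein-only lanes, and look for free probe disappearing as protein rises.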